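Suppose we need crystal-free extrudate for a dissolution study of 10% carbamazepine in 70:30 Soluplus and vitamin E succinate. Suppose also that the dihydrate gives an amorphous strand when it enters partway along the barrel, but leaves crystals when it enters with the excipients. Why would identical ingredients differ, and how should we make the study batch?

Any drug the melt fails to take up can remain as crystals and affect the dissolution curve. Dihydrate kneaded into flowing polymer is taken up in about a minute at 60 °C, an advantage that practitioners find preblending removes. Perhaps water loss leaves the drug briefly disordered, and it recrystallizes unless melt is waiting, or perhaps the hydrate yields finer particles. Either way, have the melt ready. Melt the carrier at 140 °C, cool toward 60 °C within torque limits, and add the dihydrate just before intensive kneading. Confirm by polarized light, then measure dissolution on that batch.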